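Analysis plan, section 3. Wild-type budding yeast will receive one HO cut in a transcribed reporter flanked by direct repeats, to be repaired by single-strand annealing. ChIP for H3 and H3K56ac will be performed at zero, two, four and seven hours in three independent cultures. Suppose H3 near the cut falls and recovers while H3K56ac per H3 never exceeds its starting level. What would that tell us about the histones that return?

Most people would first conclude that the returning histones brought no H3K56ac. We will not, because sirtuin deacetylation prevents the mark from accumulating at this break. The H3 recovery alone establishes reassembly. To test for new H3K56ac, we will split cultures with and without 25 mM nicotinamide and sample closely from induction through repair, as the rise is short-lived even with the drug. We will compare (H3K56ac IP/input)/(H3 IP/input) with pre-cut values at 0.6 kb and at uncut SMC2. A rise restricted to the treated break, with repair and H3 recovery similar between cultures, will be read as fitting masking.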